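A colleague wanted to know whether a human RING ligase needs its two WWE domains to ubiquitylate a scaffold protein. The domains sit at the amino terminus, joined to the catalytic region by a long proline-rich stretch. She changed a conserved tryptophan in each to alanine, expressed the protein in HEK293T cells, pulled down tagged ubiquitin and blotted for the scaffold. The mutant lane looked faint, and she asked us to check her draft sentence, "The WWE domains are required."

The sentence goes beyond the experiment. Her mutant still carries two damaged domains, which might misfold or obstruct a ligase that would work without them.

She should delete both WWE domains, cutting where the second predicted fold ends, and keep the entire proline-rich stretch. Trimming down to the catalytic region could produce the same false requirement, because the linker may contribute to binding.

She should then repeat the ubiquitin pulldown and measure binding separately by co-immunoprecipitation. Both assays need wild type, empty vector and an inactive RING mutant alongside, since the cells' own ligases add background. Input blots should confirm similar expression.

If the deletion binds and modifies the scaffold, the domains are dispensable under these conditions, whatever the tryptophan mutant does. If it fails, she should try other boundaries and check self-ubiquitylation before claiming a requirement.

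Evidence for this artefact is limited, and many point mutants are sound. Running her mutant beside the deletion will test her own case, although neither lane establishes what happens at endogenous levels.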